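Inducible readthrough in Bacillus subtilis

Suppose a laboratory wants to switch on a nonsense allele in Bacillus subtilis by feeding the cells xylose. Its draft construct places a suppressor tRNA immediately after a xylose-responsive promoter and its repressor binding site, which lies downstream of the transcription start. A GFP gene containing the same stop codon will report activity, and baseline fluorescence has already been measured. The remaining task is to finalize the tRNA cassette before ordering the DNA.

A cassette must be judged by the RNA it produces. This one produces a tRNA with operator RNA attached to its 5′ end. Although RNase P trims natural precursors, it cannot be assumed to deal with a foreign leader, and the suppressor may be inactive even when fully induced.

The remedy is to build the cut into the transcript. Retain the operator, then add a hammerhead ribozyme, the mature tRNA, a processable 3′ trailer and a terminator, in that order. Design the hammerhead's 5′ arm to pair with the first several bases of the tRNA. Above all, position the cleavage site immediately before tRNA nucleotide one, with no intervening bases.

This design rests on narrow evidence from E. coli, so its value in Bacillus must be checked. Read fluorescence per optical density, with and without xylose, for cassettes carrying an active ribozyme, a catalytically dead one and none. Rescue by the active form alone points to cleavage. A constitutive suppressor verifies the reporter. Whether a natural tRNA leader could replace the ribozyme remains untested.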